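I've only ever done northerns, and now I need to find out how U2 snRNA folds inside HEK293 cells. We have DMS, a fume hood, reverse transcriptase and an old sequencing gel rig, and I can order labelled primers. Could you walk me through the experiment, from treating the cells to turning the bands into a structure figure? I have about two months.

Use DMS to methylate exposed As and Cs, then map them as primer extension stops. Allow two weeks for setup, four for titration and three replicates, and two for analysis.

Order two 5′-labelled 20-mers, one complementary to U2's 3′ end and one near nucleotide 100. Use phosphorus-32, or a dye your scanner reads, and test them on untreated RNA. You can't read beneath the 3′ primer.

DMS is a volatile carcinogen that penetrates skin, so arrange training, work in the hood with DMS-resistant gloves, and inactivate waste in sodium hydroxide. Treat 80% confluent 10 cm dishes with 0, 0.5, 1 and 2% DMS in warm medium containing 50 mM HEPES, pH 7.5, for three minutes. Quench with an equal volume of cold 30% mercaptoethanol in PBS, pellet the cells, wash and extract with TRIzol. Include a control quenched before adding DMS, and probe some extracted, refolded RNA to help distinguish protein protection from pairing.

Anneal about 0.5 pmol of primer to 5 to 10 µg of RNA, cooling from 70 °C, and extend with 0.5 mM dNTPs for 30 minutes at your enzyme's recommended temperature. Make dideoxy ladders from untreated RNA with the same primer. Denature in formamide and run on a prewarmed 8% polyacrylamide, 7 M urea gel, with long and short runs. Choose the dose that gives clear bands while leaving most product full length.

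Each stop runs one nucleotide shorter than its ladder band. Quantify with SAFA or ImageJ, correct for loading and subtract the untreated lane, excluding strong natural stops, which are common in U2's heavily modified 5′ end. Scale the most reactive bases to about 1, ignoring outliers. Mark G and U as missing in the folding input, but show any reproducible DMS bands at them separately in your figure. A reactive U may be one of U2's many pseudouridines, which can react more readily with DMS. That link isn't dependable, so check the known sites, and confirm with the pseudouridine mapping reagent CMCT if needed, before reading such a band as unusual folding.

Finally, colour the reactivities onto the published U2 structure in VARNA, and use RNAstructure with your A and C data to explore disagreements. Expect some, since U2 switches folds during splicing and proteins cover the Sm site.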